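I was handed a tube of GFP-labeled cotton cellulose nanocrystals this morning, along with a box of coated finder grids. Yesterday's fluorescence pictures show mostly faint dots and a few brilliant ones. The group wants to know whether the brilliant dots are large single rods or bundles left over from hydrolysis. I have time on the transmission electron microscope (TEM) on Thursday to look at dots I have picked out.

I need each rod to stay put between instruments. If I use water, drying could move them and create the very bundles I'm investigating. Drying first would dim the GFP.

So I'll blend 0.002 mg/mL crystals 1:1 by mass with 2% gelatin, which should immobilize them while preserving fluorescence and TEM visibility. After 15 minutes at 45 °C, I'll cool the blend, settle 5 µL on a grid for 2 minutes and blot. Fluorescence comes immediately, then TEM once dry, unstained. I can't assume cotton behaves well, so I'll verify that neighboring dots keep their arrangement.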